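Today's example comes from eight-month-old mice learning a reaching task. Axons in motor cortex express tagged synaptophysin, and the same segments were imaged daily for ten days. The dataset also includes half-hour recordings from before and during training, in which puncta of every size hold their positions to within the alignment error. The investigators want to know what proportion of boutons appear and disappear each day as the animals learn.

Can we recognize a bouton tomorrow by where it sits today? In a pup, that would be unsafe. Developing presynaptic puncta, large ones included, move, split and merge over minutes, and a displaced punctum enters the books as both lost and gained. There we would restrict daily stacks to net density and do our tracking in fast movies.

These boutons are mature, though, and the recordings show them staying put, including during training. That is just the check we would ask for, so we can proceed with ordinary daily matching.

Align each segment using stable landmarks, choose a matching radius comfortably above the alignment error and below the spacing between boutons, and hold detection settings constant. Mark each bouton as persistent, gained or lost. Divide gains by the previous day's count and multiply by one hundred, then do likewise for losses. Finally, compare those rates across training, remembering that segments from one mouse belong together. You can report the results as bouton formation and elimination.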